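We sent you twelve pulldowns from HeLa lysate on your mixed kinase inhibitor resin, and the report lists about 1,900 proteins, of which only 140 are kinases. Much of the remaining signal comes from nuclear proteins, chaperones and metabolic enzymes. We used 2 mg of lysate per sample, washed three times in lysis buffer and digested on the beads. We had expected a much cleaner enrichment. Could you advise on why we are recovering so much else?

Your result is normal for this resin, and 140 kinases is respectable. On-bead digestion recovers everything that survives mild washing, including kinase partners, sticky proteins and other nucleotide-binding enzymes. Kinase share of total intensity is a better measure than protein counts.

For cleaner samples, we suggest the following, in order:

1. Wash twice with 0.5 to 1 M NaCl, then three times without detergent, and move to fresh tubes before digestion. Some kinase partners will be lost.
2. Treat the lysate with Benzonase and magnesium, then spin at 20,000 g for 20 minutes to reduce chromatin and aggregates.
3. Try half the resin, since spare surface collects background.

Pilot these alongside blank beads and a free inhibitor competition to distinguish specific binders from background. If BRD2, BRD3 and BRD4 persist among the nuclear proteins, they may be binding the inhibitors directly through their bromodomains, which you can check by competing with JQ1. Your existing kinase data should remain usable if replicates agree.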